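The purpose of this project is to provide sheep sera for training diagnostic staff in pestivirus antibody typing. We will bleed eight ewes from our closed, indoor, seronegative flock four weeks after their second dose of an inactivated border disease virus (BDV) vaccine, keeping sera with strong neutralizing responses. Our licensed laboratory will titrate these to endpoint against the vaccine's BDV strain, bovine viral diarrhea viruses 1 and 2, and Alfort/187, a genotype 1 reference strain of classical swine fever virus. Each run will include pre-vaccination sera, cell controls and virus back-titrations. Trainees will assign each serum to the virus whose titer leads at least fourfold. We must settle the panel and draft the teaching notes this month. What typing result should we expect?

Neutralizing antibodies to pestiviruses mainly recognize the envelope protein E2, which differs considerably between species. These ewes will have seen only the vaccine's E2, and that same strain is in the panel, so my starting expectation is that BDV gives the highest titer.

Could classical swine fever virus come close enough to spoil the assignment? It is a nearer relative of BDV than either bovine virus, and boosting can broaden a response, so some neutralization of Alfort/187 is plausible. But the vaccine strain is recognized by antibodies to both shared and strain-specific epitopes, whereas Alfort/187 offers only the shared ones. A fourfold lead takes just two doubling dilutions. Some sheep pestiviruses are antigenically unusually close to swine fever virus, but nothing here identifies the vaccine as one, and mistyping is chiefly a danger when the panel's BDV poorly matches the immunizing strain. Here the match is exact.

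Might earlier exposure redirect the response? Sheep can catch bovine viral diarrhea virus, and vaccination could recall those antibodies. A closed, indoor, seronegative flock makes that remote, however, and the pre-vaccination sera check each ewe individually.

What about the weaker responses that inactivated vaccines can give? Near the detection limit, a fourfold gap would be hard to demonstrate, but two doses followed by selection of strong responders leaves room to measure it. Unequal virus inputs could also distort the ratios, although the back-titrations would reveal that. Ordinary variation of about one dilution could blur a borderline serum, but would hardly turn a true BDV lead into a fourfold lead for another virus.

I expect the retained sera to type as BDV, leading by at least fourfold, with lower and variable cross-neutralization of the other three viruses. I am fairly confident of that assignment, though less sure of the order among the runners-up. Go ahead with the panel as planned and draft the teaching notes around a BDV result.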